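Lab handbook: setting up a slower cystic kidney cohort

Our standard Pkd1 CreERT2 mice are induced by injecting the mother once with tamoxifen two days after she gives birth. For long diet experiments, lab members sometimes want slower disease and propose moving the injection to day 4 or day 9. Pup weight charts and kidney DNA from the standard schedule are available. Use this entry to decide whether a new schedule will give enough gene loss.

The usual shortcut is to adjust day 2 deletion for weight and milk intake, which can overstate measured late deletion at least tenfold. Expect something like a quarter of alleles at day 2 to become roughly 1% by day 9.

1. Pilot each candidate day in several litters and measure Pkd1 itself, because these rough figures have little data behind them.
2. Collect Cre-positive flox/+ kidneys, since rearranged null alleles can skew counting.
3. Obtain the ratio R of copies inside to outside the floxed region by droplet digital PCR. Calculate percent deletion as 200 × (1 − R/R0), using the wild-type ratio R0 to correct assay imbalance.
4. Verify every age with a calibrated recombined-junction assay, because leftover circles of excised DNA can pass for intact alleles.
5. Design day 9 measurements for 1% or less, which is below the ratio's noise. Merge 100 ng wells until you have 100 junction positives, giving about 10% counting error.
6. Include uninduced and day 2 DNA to reveal background and failed runs.
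7. If you need substantial deletion, stay with day 1 or 2 and adjust the dose, since later induction may deliver too little.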